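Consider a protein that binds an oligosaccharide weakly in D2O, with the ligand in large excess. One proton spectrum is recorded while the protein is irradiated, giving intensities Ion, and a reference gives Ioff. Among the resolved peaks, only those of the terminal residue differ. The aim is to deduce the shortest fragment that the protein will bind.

Answering "the terminal residue" could leave the motif one sugar short. The quantity (Ioff − Ion)/Ioff reflects nonexchangeable protons within about 5 Å of protein protons. Hydroxyl contacts are not directly observed, and overlapped protons are undetermined. Hence a neighbour can contribute binding energy although its resolved protons, including the linkage proton, show nothing.

Deleting that neighbour multiplies Kd by exp(ΔΔG/RT), about tenfold per 1.4 kcal/mol lost. Occupancy equals [L]/([L] + Kd), so at 2 mM ligand, a hypothetical shift from 4 to 40 mM lowers it from 33% to 5%. An invisible contact can therefore decide whether binding is detectable.

It follows that the neighbour must be removed and repositioned experimentally. Compare the parent, the terminal methyl glycoside and a linkage isomer under identical conditions. If all bind, the terminal sugar suffices. Parent-only binding implicates the neighbour and linkage. Losing only the isomer suggests a clash, and losing only the glycoside suggests linkage-tolerant contacts.

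Negatives apply only at the tested concentration, and slow dissociation also causes silence, so confirm by competition or affinity measurement.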